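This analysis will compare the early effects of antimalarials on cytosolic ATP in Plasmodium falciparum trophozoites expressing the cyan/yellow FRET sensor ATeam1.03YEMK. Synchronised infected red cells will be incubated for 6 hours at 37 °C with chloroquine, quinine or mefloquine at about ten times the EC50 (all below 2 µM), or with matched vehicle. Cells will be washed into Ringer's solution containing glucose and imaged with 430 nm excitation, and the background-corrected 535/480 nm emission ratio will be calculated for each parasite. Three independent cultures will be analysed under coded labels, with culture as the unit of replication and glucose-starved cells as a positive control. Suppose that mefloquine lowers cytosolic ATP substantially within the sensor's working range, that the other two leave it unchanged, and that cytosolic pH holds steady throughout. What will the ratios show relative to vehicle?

ATP binding draws the sensor's cyan and yellow proteins together and increases energy transfer. When ATP falls, emission at 535 nm decreases and emission at 480 nm increases, so the ratio drops. Taking a ratio largely cancels differences in sensor expression and parasite size, and steady cytosolic pH rules out acid quenching of the yellow protein.

A drug could also shift the ratio directly, by contributing fluorescence, absorbing light or binding the sensor. These quinolines absorb mainly in the ultraviolet and negligibly at 430 nm and above, so even quinine, which is strongly fluorescent, will barely be excited. They are applied at less than 2 µM, and extracellular drug is washed away before imaging. Some will remain in the parasite, but largely in the acidic digestive vacuole or in membranes, away from the soluble cytosolic sensor. An effect through binding would require an unexpectedly strong affinity for a sensor that normally responds to roughly millimolar ATP, and nothing here suggests one. Direct interference is therefore unlikely to create or conceal a substantial change.

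Parasite ratios will be averaged for each condition within each culture and compared with that culture's matched vehicle, giving three independent comparisons per drug before the labels are decoded. Glucose-starved cells should show a pronounced fall, confirming the direction of the response and the ability of the imaging to detect depletion. Because the sensor's response is sigmoidal and its ratio stays above zero without ATP, the percentage fall in ratio will not equal the percentage fall in ATP.

Mefloquine will give a clearly lower 535/480 nm ratio than vehicle, shifted towards the glucose-starved control, while chloroquine and quinine will remain at about the vehicle value. This will be read as a fall in cytosolic ATP at 6 hours with mefloquine alone.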